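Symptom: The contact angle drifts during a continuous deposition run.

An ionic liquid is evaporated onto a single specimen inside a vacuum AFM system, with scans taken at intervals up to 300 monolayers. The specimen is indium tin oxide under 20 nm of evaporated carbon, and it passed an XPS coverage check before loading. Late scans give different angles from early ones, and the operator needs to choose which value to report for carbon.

Possible cause: The accumulating liquid has lifted or shifted the carbon, so late droplets may touch oxide. The loading check only certifies the dry specimen. Coatings like this can open by about 200 monolayers, and by half that with certain liquids.

Remedy: Do not default to the final scan or average the run. Examine the ground between droplets for new steps about 20 nm deep, and confirm exposed oxide grains by high-magnification SEM. Report only angles from before damage began. Since the onset varies, stop a fresh specimen at your chosen dose and verify that its coating survived.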